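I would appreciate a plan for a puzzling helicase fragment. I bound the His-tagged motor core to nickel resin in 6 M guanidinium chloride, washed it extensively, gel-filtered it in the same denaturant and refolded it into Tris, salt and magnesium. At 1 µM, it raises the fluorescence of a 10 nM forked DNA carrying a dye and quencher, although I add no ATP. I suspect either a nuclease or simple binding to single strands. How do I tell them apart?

Run the reaction products on a denaturing gel first, since this shows directly whether the DNA is being cut. With a natively purified core, you would first suspect nucleotide retained in the folded binding site. Yours was unfolded, washed and size-separated in guanidinium, which removes bound nucleotide, and the refolding buffer supplied none. Your two explanations are the right ones to pursue, and extra dialysis is unnecessary.

1. For that gel, sample across the fluorescence time course and stop each aliquot with EDTA, SDS and proteinase K. Include substrate incubated without protein. Shorter labeled fragments that accumulate with the signal indicate a nuclease.

2. Run the same samples on a native gel beside duplex and heat-separated markers. Include an excess of an unlabeled copy of the dye-bearing strand in the stop mix to prevent reannealing, and check that this trap releases nothing by itself. Intact free strand demonstrates separation. If only duplex appears, consider local fraying or an effect of protein on the dye.

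3. Add protein to a fork that carries the dye but no quencher. Any brightening shows how much signal binding alone can produce.

4. If you see cleavage, add an ion exchange step and check whether cutting separates from the core. Assay a mock preparation from empty-vector cells as well. Activity there points to a host enzyme.

5. If the strands separate intact, titrate the protein and measure single-strand binding by anisotropy. Passive melting generally needs enough protein to coat the released DNA, weakens with more stable duplexes and is suppressed by preincubation with unrelated single-stranded DNA.

Report degradation if cutting accounts for the signal. If intact strands are released at concentrations that match single-strand binding, report the activity as consistent with passive melting.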